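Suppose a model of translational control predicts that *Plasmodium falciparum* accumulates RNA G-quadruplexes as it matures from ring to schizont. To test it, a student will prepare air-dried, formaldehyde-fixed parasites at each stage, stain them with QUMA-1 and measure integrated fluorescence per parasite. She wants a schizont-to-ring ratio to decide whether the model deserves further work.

Start with what produces the brightness. QUMA-1 is RNA-selective in human cells, but in fixed *P. falciparum* much of its signal looks nuclear and is DNase-sensitive. As rough bookkeeping, write

I = R + D + B,

where R depends on RNA, D depends on DNA and B is background. The student needs R in schizonts relative to R in rings. A ratio of totals includes D at both stages, and schizonts contain more DNA, so it could rise with no change in R. The evidence for the DNA-dependent signal is limited and qualitative, and supplies no correction factor.

Ideally, buffer leaves R + D + B, DNase leaves R + B, and RNase leaves D + B. Each stage therefore needs three parallel slides.

1. Incubate fixed, permeabilised slides for 1 h at 37°C. Give one 0.12 U/µl DNase, another 5 U RNase A with 20 U RNase T1, and the third buffer alone.
2. Wash three times for 5 min in PBS, with 1 µM QUMA-1 and 2 µg/ml DAPI in the last wash. Rinse in RNase-free water.
3. Use DAPI to locate nuclei and confirm that DNase digested the DNA.
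4. Image everything at identical settings, comparing the three treatments within each stage.
5. Identify the signal that RNase removes and DNase spares. If DNase removes much of the fluorescence, discard total intensity as an RNA measure. If neither enzyme removes it, suspect background or failed digestion.

The signal identified in step 5 is only candidate quadruplex signal, because digestion does not reveal structure. Nor would a weak signal establish absence, since extracted parasite mRNA contains hundreds of motifs that can fold.

Compare stages using only the RNase-sensitive, DNase-resistant signal. If it cannot be distinguished from background, give no ratio and leave the model undecided.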